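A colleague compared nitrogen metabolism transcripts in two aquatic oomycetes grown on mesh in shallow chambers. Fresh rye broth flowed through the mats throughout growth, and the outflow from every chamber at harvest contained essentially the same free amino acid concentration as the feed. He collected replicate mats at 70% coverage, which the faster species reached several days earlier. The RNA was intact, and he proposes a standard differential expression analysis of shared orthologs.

The harvest size would deserve attention in a closed dish of still broth. There, a mat draws on a fixed stock of free amino acids and can use about half by the time it covers a fifth of the surface. It can keep gaining mass after the rest is gone, so an apparently thriving culture may be short of nitrogen. Because species react differently, such cultures need to be matched by what remains in their broth.

These chambers, however, were continuously fed, and the outflow matched the feed in amino acids. Supply was keeping pace with uptake for both species when the tissue was collected. Neither the large mats nor the different harvest days imply exhausted medium, and there is no reason to regrow smaller colonies on that account.

He should proceed as proposed. He can quantify one-to-one orthologs, account for library size and transcript length, inspect agreement among replicates, and test for differences with false discovery rate control. His methods should state the flow conditions, culture ages, and coverage.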